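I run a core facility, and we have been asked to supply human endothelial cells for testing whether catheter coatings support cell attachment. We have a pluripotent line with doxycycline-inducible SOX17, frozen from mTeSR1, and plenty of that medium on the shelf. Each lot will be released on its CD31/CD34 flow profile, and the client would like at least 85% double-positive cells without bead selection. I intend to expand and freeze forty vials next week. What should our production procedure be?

Hold off on freezing those vials until you have tried the line in E8. The medium that stem cells experience before induction can be worth around thirty points of purity. With mTeSR1 you could land near 60%, while several passages in albumin-free E8 can put about 90% within reach. That difference spans your release limit, and more FGF2 will not bridge it.

1. Thaw with Y-27632 overnight, and allow recovery in the familiar mTeSR1.
2. Transfer part of the culture to E8 and carry it through three passages. This number is a working choice, as no minimum is known. Maintain the remainder in mTeSR1.
3. On day 0, give both cultures Advanced DMEM/F12 supplemented with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline or more. Allow at least four to five days of induction.
4. On day 2, dissociate the cells and reseed them at a lower density. Skipping this can sharply reduce conversion.
5. Supply FGF2 at 25–50 ng/mL from reseeding through harvest. VEGF and EGF are poor replacements.
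6. Measure CD31 with CD34, plus VE-cadherin, across days 5–8, with controls missing either doxycycline or FGF2. Compare the media on equal days, and set your harvest time from the results.
7. If the E8 culture performs better, make your forty vials from the adapted, uninduced stock.

Please complete that comparison before promising 85%. The advantage is documented for only one line in one laboratory, and nobody knows whether albumin or another ingredient explains it.

Should the client need longer culture, use EGM-2 with SB431542. Tell them that CD34 declines with maturation while CD31 and VE-cadherin remain, so your release criterion applies at the progenitor harvest. Before the first delivery, verify acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.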